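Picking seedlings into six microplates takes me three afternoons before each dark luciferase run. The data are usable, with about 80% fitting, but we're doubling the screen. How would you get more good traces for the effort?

I'd start by recording each plate on the day you pick it. If all six start together, your first plates spend two extra light/dark cycles in the wells. In Arabidopsis on sucrose, that can weaken rhythms in darkness and delay phase by about an hour per cycle. Your 80% is already respectable and the effect may differ in your setup, so check existing fit rates and phases by picking afternoon, counting every seedling.

If the earliest plates are worst, stagger sowing, entrain on dishes, and transfer each batch at about six days old, late in the light period. Use about 200 µl of your usual agar medium with 2–3% sucrose, add luciferin by multichannel and start recording at that dusk.

To pick faster, sow at even spacing on vertical plates so the roots don't tangle, fill all the microplates in one batch, and share the transfer so it finishes in a day, especially if plates must start together.

Sowing straight into wells saves picking, but a week there may cost you good traces and shift phase. To try it, add one sterilised seed per well in 0.1% agar with a wide-bore tip. Stratify for two to four days, entrain unstacked under clear, vented lids, and add luciferin the day before recording. Compare phase, damping and good traces per hour of work against a freshly picked plate of the same age. You get about 460 good traces now, so fifteen sown plates would double that if 65% of wells prove usable and the reader has room.

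Whichever you use, match time in the wells, put the same control line on every plate and spread each genotype across plates.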